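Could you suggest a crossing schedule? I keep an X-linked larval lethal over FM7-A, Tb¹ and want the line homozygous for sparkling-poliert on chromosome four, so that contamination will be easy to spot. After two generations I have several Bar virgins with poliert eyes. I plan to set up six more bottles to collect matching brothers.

More bottles will not help, because those brothers die. FM7-A is an X;4 translocation, with its essential X tip and rDNA carried on an unmarked fourth. A balancer male with two poliert fourths has lost that piece. His sisters survive because their other X supplies a tip, so Mendelian expectations mislead you here.

Rebalance the lethal over a fluorescent FM7c first. Then cross in poliert and select homozygotes of both sexes, which also eliminates the hidden piece. If Tubby is indispensable, introduce Dp(1;f)1187 to give the males an X tip.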